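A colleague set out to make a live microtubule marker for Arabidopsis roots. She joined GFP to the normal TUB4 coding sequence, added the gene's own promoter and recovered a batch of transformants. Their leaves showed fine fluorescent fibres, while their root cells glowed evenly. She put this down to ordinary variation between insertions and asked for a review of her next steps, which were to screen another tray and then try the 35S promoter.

Neither step addresses the likely cause. Fibres in leaves and an even glow in roots are characteristic of wild-type GFP-TUB4, which incorporates poorly into root microtubules across insertion lines. Another tray will probably repeat the pattern, while 35S expression costs seedling growth and survival.

She should instead substitute alanine for threonine 166, numbered within tubulin itself, keeping the N-terminal GFP and roughly 1.5 kb of native promoter. The change probably works by preventing phosphorylation, although that is unproven in plants. Aspartate at the same position does not help.

She should then judge about ten new lines by their roots, using her original construct as a comparison. Labelling can be scored by dividing the filaments that cross a transect by its length, with antibody staining to verify their identity. Because the evidence for normal growth is qualitative, she should also compare root elongation, skewing and twisting with untransformed plants. Any later work on dynamics or tubulin phosphorylation will need an independent marker.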